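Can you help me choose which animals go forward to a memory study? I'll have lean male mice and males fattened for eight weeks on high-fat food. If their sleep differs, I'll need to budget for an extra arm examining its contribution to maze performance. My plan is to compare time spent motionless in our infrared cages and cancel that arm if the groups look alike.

That test could cancel an arm you need. Diet-induced obese male mice sleep an hour or two more daily by EEG, and scoring stillness between beam breaks fails to recover the increase. Similar cage totals therefore do not establish similar sleep.

Record EEG/EMG from obese mice and chow controls in matching housing, and compare minutes asleep per 24 hours. Use the infrared counts to describe locomotor activity only. Keep the extra arm in the budget now, and run it if the EEG comparison shows the expected excess.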